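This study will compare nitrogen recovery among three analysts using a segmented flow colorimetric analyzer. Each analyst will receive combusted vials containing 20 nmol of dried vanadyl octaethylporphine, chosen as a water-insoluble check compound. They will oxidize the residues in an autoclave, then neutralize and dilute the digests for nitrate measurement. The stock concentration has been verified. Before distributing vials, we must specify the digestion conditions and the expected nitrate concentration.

All analysts will digest with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH for 55 minutes at 120°C, without ultraviolet pretreatment. Conversion should be nearly complete, giving about 80 nmol of nitrate, or 8 µM in 10 mL. We will make no allowance for insolubility, because low literature yields probably reflect insufficient base, and adopting them would set the calibration range too low. Since supporting evidence is limited, each analyst will verify blank-corrected nitrate against 80 nmol. Any shortfall will prompt a hydroxide check first.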